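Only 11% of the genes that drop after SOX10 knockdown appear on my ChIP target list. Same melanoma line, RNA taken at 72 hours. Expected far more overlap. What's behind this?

Most likely, the majority of those genes are indirect targets. By 72 hours, SOX10 loss has lowered MITF, slowed the cell cycle and begun shifting melanoma cells out of their melanocytic state, so many genes fall without ever being bound. Modest overlap is normal in these comparisons, although your target list may also be missing real targets.

- Secondary effects are probably the largest part. If the unbound genes are dominated by E2F targets and mitotic genes, you are seeing growth arrest. RNA taken at about 24 hours, or as soon as the protein is down, will favour direct targets.
- Peak assignment may be too narrow. SOX10 binds mostly distal enhancers, so a promoter window misses much of its activity. Try a 50 to 100 kb window or BETA, and prioritise peaks that overlap H3K27ac. Human enhancer-gene maps can add targets beyond the nearest gene, but are incomplete, so give unlinked peaks to the nearest gene rather than dropping them. That suits an overall enrichment test, though individual targets need firmer evidence from melanoma cells.
- The ChIP may have caught only the strongest sites. Look for clear peaks around MITF, DCT and ERBB3, and for SOX motifs at the summits. If these are weak, improve the IP before interpreting the overlap.
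- The knockdown may have off-target effects. If you used one siRNA or shRNA, confirm with a second and keep the genes that fall with both.

I'd start with the data you have. Confirm that the lists use the same gene identifiers, then compare the fraction of downregulated genes with a nearby peak against unchanged genes of similar expression, at 5, 50 and 100 kb. Your 11% is meaningful against a background of 3%, but not against 10%. If enrichment appears with distal peaks included, assignment was the problem. If it strengthens after removing cell cycle genes, secondary effects were diluting it. If there is none either way, look harder at the ChIP and knockdown.

Should you need a firm list of direct targets, the best fallback is a SOX10 degron with nascent RNA measured two to six hours after depletion.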